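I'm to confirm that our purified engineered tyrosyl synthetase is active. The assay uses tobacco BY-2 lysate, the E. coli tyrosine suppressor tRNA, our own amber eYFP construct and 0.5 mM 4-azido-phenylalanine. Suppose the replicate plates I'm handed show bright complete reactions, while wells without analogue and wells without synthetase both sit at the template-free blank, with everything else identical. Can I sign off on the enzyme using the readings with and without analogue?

That comparison misleads when the tRNA and analogue give readthrough with no added enzyme, as they do in BY-2 lysate at 5 mM azido-phenylalanine. Removing the analogue then removes the background too, and the synthetase gets credit for all of it.

On these plates, though, the wells lacking only synthetase are already at blank, with my lysate, tRNA, reporter and analogue concentration. There is no background to take away. I'll compare the wells with and without analogue as usual and record the enzyme as active.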